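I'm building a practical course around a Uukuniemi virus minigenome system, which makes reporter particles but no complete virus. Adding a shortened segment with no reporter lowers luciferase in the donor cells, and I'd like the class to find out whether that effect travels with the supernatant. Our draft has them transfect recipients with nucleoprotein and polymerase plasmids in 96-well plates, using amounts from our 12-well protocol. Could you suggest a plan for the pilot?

First find out whether you can leave the recipient plasmids out. In Tacaribe assays, an abundance of these proteins can erase most of the visible inhibition although less reporter genome was packaged. They probably relieve competition. Your system may differ, and may need helpers to give any signal, so pilot both conditions.

Keep donor nucleoprotein and polymerase low enough that halving them reduces output, and use a bright reporter of near-natural segment length. Apply each supernatant to both untransfected and helper-transfected recipients. Include a dilution series of the control supernatant and a sample from donors without polymerase.

If untransfected recipients clearly beat that background and follow the dilutions, make them the class's main readout. For each condition, calculate shortened-segment signal over control signal. A drop that disappears with helpers points to masking.

Should helpers be indispensable, start at about one twelfth of your 12-well amounts to match the area, titrate, and repeat the dilutions before accepting a negative. Also quantify both RNAs in the particles, since dimmer recipients may simply have received less minigenome.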